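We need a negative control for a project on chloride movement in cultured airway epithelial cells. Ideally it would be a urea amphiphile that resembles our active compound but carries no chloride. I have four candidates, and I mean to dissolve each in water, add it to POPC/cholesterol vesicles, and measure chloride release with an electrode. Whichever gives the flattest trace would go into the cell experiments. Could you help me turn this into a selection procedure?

Picking the flattest trace from water is the natural approach, but it could hand you a real transporter as your control. In POPC electrode assays, leucine and phenylalanine urea-carboxylates are modestly active from DMSO while reportedly appearing inactive from plain water. Your candidates and membranes are different, and laboratories have had mixed results with stock solvents, so find out what applies to yours.

First, prepare your active compound at 5 mM in DMSO, water and 95:5 water/ethanol, looking for undissolved material in each. Run triplicates on a single vesicle batch, at a dose that responds clearly from DMSO, and subtract the corresponding solvent blanks.

Next, test all four candidates from 5 mM DMSO stocks. Begin at 10 mol% relative to lipid and go up to at least the highest loading you use for the active compound, matching the DMSO in each blank. Record stock solvent and concentration throughout.

Choose a candidate that stays at blank level both from DMSO and from the vehicle your cells will receive.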